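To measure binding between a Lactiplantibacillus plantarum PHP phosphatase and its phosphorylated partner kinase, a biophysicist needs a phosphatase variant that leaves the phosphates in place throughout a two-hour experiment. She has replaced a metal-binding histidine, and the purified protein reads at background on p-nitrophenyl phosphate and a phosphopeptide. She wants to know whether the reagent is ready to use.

A background reading arises whenever turnover of the tested substrate falls below detection. Turnover can differ on a protein, whose contacts might compensate for a weakened active site.

Assuming first-order loss, the phosphate fraction remaining is F = exp(−kEt), with enzyme concentration E, time t, and substrate-specific efficiency k. Artificial substrates therefore cannot determine F for the kinase.

Measure it by immunoblot after two hours: divide phosphotyrosine per total kinase by the no-enzyme ratio. Accept the variant only if F stays near one while wild type lowers it. Otherwise, test a catalytic arginine mutant.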